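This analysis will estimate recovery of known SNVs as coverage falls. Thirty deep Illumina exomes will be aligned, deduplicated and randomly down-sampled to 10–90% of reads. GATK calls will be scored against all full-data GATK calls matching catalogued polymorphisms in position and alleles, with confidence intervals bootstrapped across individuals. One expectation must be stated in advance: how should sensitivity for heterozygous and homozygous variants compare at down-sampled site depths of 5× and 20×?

Let's start with what the caller sees. At a homozygous variant, essentially every read carries the alternative allele, so five good reads usually suffice. At a heterozygous site, each read is roughly a coin toss. With five reads, we get at least two alternative reads 81% of the time and at least three only 50% of the time. With twenty, we get at least three over 99.9% of the time, although reference bias lowers these figures slightly.

Now suppose we got the wrong answer despite tight confidence intervals. The step our bootstrap cannot examine is the truth set, which shares its reads and caller with the test sets. Variants that GATK misses at full depth never enter our denominator, flattering sensitivity in difficult regions. But we are asking about recovery of known, callable SNVs as reads are removed, and for that the denominator is appropriate. False calls could also enter the truth set, but they would need to make up a sizeable fraction of heterozygotes to explain a gap of tens of points. Deep coverage and matching to catalogued positions and alleles make that implausible.

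We should therefore state that homozygous sensitivity will clearly exceed heterozygous sensitivity at 5×, at roughly 95% or more against roughly 60–80%, depending on calling thresholds. At 20×, the gap should almost close, with homozygotes near 100% and heterozygotes at roughly 98–99% or better.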